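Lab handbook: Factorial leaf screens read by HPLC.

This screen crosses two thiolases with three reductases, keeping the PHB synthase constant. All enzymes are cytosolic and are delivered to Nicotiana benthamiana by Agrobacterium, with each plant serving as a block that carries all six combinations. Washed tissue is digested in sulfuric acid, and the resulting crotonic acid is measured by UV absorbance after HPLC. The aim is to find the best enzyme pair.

1. Reserve the plants for 13 days after infiltration. Reporters peak around days 3–5, when cytosolic polymer may still be undetectable. Neither blocking nor changing the detector makes it accumulate faster.
2. On day 0, infiltrate about ten plants, matching strain densities and including P19. Give each plant a pathway-free patch, because leaf compounds can contribute UV background. Circle every patch so that you can find it again.
3. On day 5, repeat each treatment inside its circle using new cultures. This is intended to renew expression, which otherwise largely fades after a week.
4. On day 13, score injury and freeze weighed samples. Scoring lets you track possible harm without sacrificing accumulation time.
5. Check that the reference pair clears the background and your HPLC quantification limit before fitting the model. Otherwise, apparent enzyme effects may only be noise.
6. Retain both the repeat dose and the wait until you have tested alternatives on spare plants. Their separate contributions are unknown, and this timing has not been optimized.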